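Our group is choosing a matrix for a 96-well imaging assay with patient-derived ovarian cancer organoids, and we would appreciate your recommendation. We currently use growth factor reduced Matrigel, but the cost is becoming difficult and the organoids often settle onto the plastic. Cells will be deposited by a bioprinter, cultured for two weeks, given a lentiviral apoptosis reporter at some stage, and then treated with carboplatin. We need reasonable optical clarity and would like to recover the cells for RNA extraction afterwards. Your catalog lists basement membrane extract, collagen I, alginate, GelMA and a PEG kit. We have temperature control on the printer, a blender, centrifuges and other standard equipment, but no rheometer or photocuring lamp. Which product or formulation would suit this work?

I'd use calcium alginate microgels mixed 1:1 with basement membrane extract (BME). The packed particles support printed cells while the BME is cold and liquid, limiting settling and halving BME use per volume. Pilot it against Matrigel, checking growth, clarity and carboplatin response.

- Prepare sterile 0.5% alginate with 0.1% calcium carbonate, stir in about 0.2% acetic acid and let it set overnight. Blend in medium for a minute, strain at 100 µm and centrifuge to pack.
- Exchange into buffered medium, including two overnight soaks, until the pH holds at 7.2 to 7.4. Residual acid kills cells.
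- Print near the surface of about 50 µL per well at 4 to 8 °C, then gel at 37 °C for 30 minutes. If test beads sink, pack the slurry more tightly.
- Add lentivirus to the medium several days before carboplatin. Set Matrigel blocks it, but the microgels let it reach embedded organoids. This is less certain with ovarian cells and BME, so pilot the dose and count labeled cells per organoid. For uniform labeling or plain BME, transduce and select before printing.
- Try 1 to 300 µM carboplatin for three to five days. Dissolve it in water, as DMSO can inactivate platinum drugs.
- Recover cells in cold PBS with 10 mM EDTA for 15 to 30 minutes, then wash before RNA extraction.

If the particles compromise imaging, print in 50% BME over a thin, pre-gelled BME layer, which is simpler but saves less. Collagen I suits invasion studies, GelMA needs photocuring, and PEG usually needs more optimization.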